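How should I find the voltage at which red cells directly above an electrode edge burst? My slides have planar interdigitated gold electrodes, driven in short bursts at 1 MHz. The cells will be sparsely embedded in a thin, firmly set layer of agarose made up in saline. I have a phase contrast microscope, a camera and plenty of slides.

Best answer: An uneven field invites the question of whether your targets can slip away to somewhere gentler. In liquid they do: negative dielectrophoresis carries stationary cells to the electrode centres, so they outlast voltages that lyse flowing cells. But that escape requires freedom to travel. Your cells are much larger than the gel's pores, and one set above an edge stays above it.

Simply watch them in place. Select cells over edges in one focal plane, apply a burst of fixed length, and count those that become ghosts. Repeat on fresh slides at increasing voltages, and report the fraction lysed at each, with the cells' height above the electrodes.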